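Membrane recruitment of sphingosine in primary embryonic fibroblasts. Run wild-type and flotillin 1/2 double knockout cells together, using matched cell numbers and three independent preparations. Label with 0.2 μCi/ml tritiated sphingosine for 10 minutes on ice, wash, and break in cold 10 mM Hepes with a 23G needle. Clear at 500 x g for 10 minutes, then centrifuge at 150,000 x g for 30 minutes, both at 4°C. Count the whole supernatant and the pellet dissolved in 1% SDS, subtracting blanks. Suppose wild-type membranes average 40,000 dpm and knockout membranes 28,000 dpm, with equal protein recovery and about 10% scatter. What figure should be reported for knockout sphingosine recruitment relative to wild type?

The counter detects tritium in any molecule, and fibroblasts can turn sphingosine into sphingosine 1-phosphate or ceramide. For that to explain a gap of 12,000 dpm, a large share of the tracer would have to be converted, differently in the two genotypes, into products that leave the membranes or trap extra label there. That would be credible after a warm incubation. Here labelling lasts only 10 minutes on ice, where the enzymes are greatly slowed but sphingosine still partitions readily into membranes. Lysis then dilutes ATP and acyl-CoA, and both spins are cold. The pellet counts can therefore reasonably be taken as sphingosine.

Cell numbers and protein recovery match, so the ratio needs no correction: 28,000/40,000 = 0.70. If the 10% scatter is the standard deviation between preparations, three per genotype give a standard error of roughly 6 percentage points on that ratio.

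Report membrane recruitment of sphingosine in the flotillin 1/2 knockout as about 70% of wild type, a reduction of about 30%.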